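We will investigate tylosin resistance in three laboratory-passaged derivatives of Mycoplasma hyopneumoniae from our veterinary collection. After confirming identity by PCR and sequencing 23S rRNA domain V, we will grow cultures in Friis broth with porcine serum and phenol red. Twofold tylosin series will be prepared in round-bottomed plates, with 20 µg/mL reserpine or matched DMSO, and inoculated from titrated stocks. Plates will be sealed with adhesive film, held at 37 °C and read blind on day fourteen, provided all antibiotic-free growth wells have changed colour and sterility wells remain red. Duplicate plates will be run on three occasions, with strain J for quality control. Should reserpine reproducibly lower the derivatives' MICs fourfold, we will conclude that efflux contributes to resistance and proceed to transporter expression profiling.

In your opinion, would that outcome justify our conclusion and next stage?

The MIC here records whether cells have made enough acid to turn phenol red by day fourteen, so I need to consider what else could keep a well red when reserpine is present.

Solvent effects are covered by matched DMSO, while sealing and sterility wells address evaporation and spontaneous colour drift. Serum may bind reserpine, but that would tend to hide an effect. Tylosin may lose activity during incubation, although it should do so similarly in both arms. A 23S mutation could explain much of the resistance, but you will sequence for that, and it would not exclude additional efflux.

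The harder problem is reserpine acting on the cells themselves. It is a lipophilic compound, applied at roughly 33 micromolar to a fastidious organism with no wall, and it could plausibly slow growth or acid production. Your antibiotic-free wells seem to cover this, assuming some contain reserpine, but they only have to change colour by day fourteen. A well that turned on day five and one that turned on day twelve would both pass. Near the MIC, where tylosin already slows growth, the same handicap could postpone colour change beyond the final reading. Meanwhile, the DMSO arm has time to creep upwards through partly inhibitory concentrations. That could produce a reproducible two-dilution gap without any pump being involved. Expression profiling would not resolve this, because passaged strains can differ in transporter expression for unrelated reasons.

I would therefore not accept that outcome alone as evidence that efflux contributes to resistance, and would make two changes before profiling. First, read daily, comparing time to colour change in reserpine-only and DMSO-only wells and recording each arm's MIC when its own control turns. Second, run the same reserpine comparison on the susceptible parents, or strain J if they are unavailable. A persisting shift that is larger in the derivatives, without appreciable growth delay, would justify proceeding. I am fairly sure the ambiguity is real, though unsure whether reserpine actually slows these strains.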